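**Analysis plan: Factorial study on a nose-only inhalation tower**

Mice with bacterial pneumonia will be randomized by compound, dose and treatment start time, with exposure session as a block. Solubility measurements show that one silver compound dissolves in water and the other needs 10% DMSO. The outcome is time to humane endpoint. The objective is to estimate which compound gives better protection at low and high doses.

The soluble compound's primary arms will use water, because DMSO may abolish high-dose protection, a distortion that giving everyone DMSO would not cancel. Its DMSO preparations will serve only as bridging arms at both doses. Each vehicle will have concurrent infected shams.

Benefit will equal treated survival minus matching sham survival at the end of follow-up. Since evidence for the interaction is limited, we will estimate DMSO benefit minus water benefit at each dose, with confidence intervals, and model a dose-by-vehicle term. Unless a meaningful interaction is excluded, conclusions will compare formulations only.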